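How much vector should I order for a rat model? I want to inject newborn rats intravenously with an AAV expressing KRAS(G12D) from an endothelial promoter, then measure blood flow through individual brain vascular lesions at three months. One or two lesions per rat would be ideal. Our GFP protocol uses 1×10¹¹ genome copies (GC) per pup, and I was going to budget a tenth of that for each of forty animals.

Run a dose series in a few litters before ordering for forty rats, and take it all the way down to about 1×10⁷ GC per pup. Tenfold steps from your GFP dose will cover the range. Begin at the bottom, include empty-vector controls and set humane endpoints. Record deaths, count lesions across whole brains at three months, then refine in roughly threefold steps.

Your GFP dose was chosen to reach as many cells as possible, while you want just a couple of lesions. In Cdh5-CreERT2 mice given tamoxifen and Cre-dependent AAV-PHP.V1-KRAS(G12D) at five days old, an ordinary delivery dose is lethal by day 20. Cutting it sixtyfold, to 1×10⁹ GC, still gives dozens of malformations and shortened survival. About two lesions in a surviving adult takes only 3×10⁷ GC.

If that potency reflects an unusual susceptibility of newborn brain endothelium, rat pups might share it. With a different species and construct, though, you cannot simply adopt the mouse figure. Order enough for the pilot now, and size the main order from the dose that keeps most rats alive to three months with one or two lesions.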